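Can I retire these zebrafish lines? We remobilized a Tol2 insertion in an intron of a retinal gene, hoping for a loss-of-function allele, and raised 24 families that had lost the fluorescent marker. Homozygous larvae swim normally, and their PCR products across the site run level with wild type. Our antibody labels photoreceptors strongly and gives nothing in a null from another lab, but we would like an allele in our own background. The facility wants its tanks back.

Best answer: A normal-sized band shows only that the DNA between two primers has roughly the expected length. Protein can be absent even when the transposon is gone and the exons are untouched, perhaps through a small regulatory lesion elsewhere. Support comes from just one Minos allele in flies, so the odds for Tol2 are unknown. Check before giving up tanks.

Section homozygous larvae from every family and stain them together with wild-type and null larvae. Keeping exposures below saturation, measure photoreceptor intensity minus background within each image. Subtract the null's value and divide by the difference between wild type and null. Use variation among wild-type larvae to define a low score, and repeat low scorers.

Cross those to the null and compare staining and visual responses with heterozygous siblings. If they fail to complement, attempt cDNA rescue and sequence the full locus with its introns against the parental chromosome and a clean excision.

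Retire only families with normal staining and no other sign of damage. Any family kept as a control needs normal protein and vision.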